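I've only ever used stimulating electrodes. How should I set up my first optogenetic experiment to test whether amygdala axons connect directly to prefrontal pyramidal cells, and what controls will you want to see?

Express ChR2 in the basolateral amygdala, patch prefrontal pyramidal cells in slices, and test whether light-evoked EPSCs disappear in TTX and return with 4-AP. The severed axons still release transmitter, so you needn't preserve the pathway.

In mice, inject about 200 nL of AAV5-CaMKIIa-ChR2(H134R)-EYFP at a titer of a few times 10^12 genomes per mL. Starting coordinates are 1.4 mm posterior, 3.3 mm lateral and 4.8 mm ventral to bregma, but check them with dye first. Wait four to six weeks, then cut 300 µm coronal slices and target layers 2 and 5 of prelimbic or infralimbic cortex, where the fluorescent axons are densest.

Record at about 32 degrees with a cesium-based internal containing QX-314. Hold at -70 mV for EPSCs and near 0 mV for feedforward IPSCs. Deliver 470 nm pulses of 1 to 2 ms through the objective every 15 to 20 seconds, starting near 1 mW/mm² and increasing toward 10. Measure the power at the specimen, since this replaces your stimulus current. Direct EPSCs typically begin within 2 to 5 ms with little jitter.

The control I'd most want is that TTX (1 µM) abolishes the response and adding 4-AP (100 µM to 1 mM) restores it, in at least six cells from three or more mice. Rescue often needs brighter pulses of 5 to 10 ms, and failure doesn't exclude a direct input. The feedforward IPSC should stay absent, which gives you a handy internal control. Finish with NBQX (10 µM) and APV (50 µM) to confirm glutamatergic transmission. I'd also want histology of every injection site, no labeled prefrontal cell bodies, and no response in opsin-free slices. A current starting within a millisecond and surviving the blockers suggests the patched cell itself expresses ChR2.

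Unlike with an electrode, be wary of paired-pulse ratios, because ChR2 kinetics and direct terminal illumination distort release. If you later need fast trains, use Chronos and illuminate axons away from the cell.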